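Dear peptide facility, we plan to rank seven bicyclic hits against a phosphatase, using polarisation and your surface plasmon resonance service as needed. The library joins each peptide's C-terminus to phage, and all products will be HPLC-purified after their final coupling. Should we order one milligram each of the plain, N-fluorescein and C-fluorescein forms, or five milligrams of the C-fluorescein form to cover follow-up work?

Dear colleagues, leftover free dye is the familiar concern in polarisation, but the final purification takes care of that.

We are more concerned that the bulk order commits you to one attachment site on the strength of precedent. Whether an addition disrupts binding depends on the particular combination of molecules. Bacterial CcmK shell proteins generally tolerate C-terminal tags, yet CcmK3 and CcmK4 appear to associate poorly when both carry them, for reasons not fully understood.

Your precedent is the phage fusion, which differs chemically from a dye and may conceal an attachment penalty through multivalent binding. You could end up rejecting your strongest peptide. On the limited evidence available, C-terminal fluorescein can give micromolar binding where the other two forms are nanomolar, so successful display does not clear that end for labelling.

Please order the three forms, with short spacers on the conjugates. Titrate phosphatase into about 1 nM of each labelled peptide, and send us the plain ones for surface plasmon resonance. Rank and drop hits on those values, then scale up a tracer that agrees within a few-fold.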